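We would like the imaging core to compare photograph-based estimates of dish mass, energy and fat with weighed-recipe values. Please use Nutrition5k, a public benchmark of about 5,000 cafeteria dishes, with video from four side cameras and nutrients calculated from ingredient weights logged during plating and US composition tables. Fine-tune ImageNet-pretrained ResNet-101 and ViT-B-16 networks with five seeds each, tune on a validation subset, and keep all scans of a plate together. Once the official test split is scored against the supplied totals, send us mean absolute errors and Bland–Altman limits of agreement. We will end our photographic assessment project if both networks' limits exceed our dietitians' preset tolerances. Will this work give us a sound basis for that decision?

Keeping all scans of a plate together stops near-identical images from flattering your results, and two architectures with five seeds each make an unlucky training run an unlikely reason for failure. US composition tables only approximate what was cooked, but the same tables underlie the training and test values, and weighed-recipe values are your chosen comparator, so that is acceptable too.

The logged weights are a bigger concern. Bland–Altman limits describe disagreement between two methods, and you can blame wide limits on the photographs only if the reference is dependable. These weights were recorded during cafeteria plating, and Nutrition5k contains some implausible ingredient entries. Energy and fat are calculated from those weights, so one bad entry can corrupt all three totals and recur in later scans of that plate.

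To see whether a few errors could matter, suppose the true standard deviation of the mass differences is 60 g, giving limits of about 120 g either side of the bias. Among 700 test dishes, a single label wrong by 3,000 g adds 3,000 squared divided by 700, or about 12,900, to a variance of 3,600. The limits widen to about 250 g, while mean absolute error rises by only 4 g. Both networks and every seed face the same labels, so they could all fail together and appear to confirm each other. I am sure of that sensitivity, though not of how many bad records fall in the test split.

As specified, the work risks ending your project over recording errors. Before training, have the core screen ingredient weights in every split against preset plausibility rules, check flagged dishes against their videos, and correct or exclude clear mistakes without seeing any predictions. Ask for scores against both the supplied and audited totals, and agree now that the audited limits will decide. If both networks still exceed your dietitians' tolerances, you will have a much firmer reason to stop.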